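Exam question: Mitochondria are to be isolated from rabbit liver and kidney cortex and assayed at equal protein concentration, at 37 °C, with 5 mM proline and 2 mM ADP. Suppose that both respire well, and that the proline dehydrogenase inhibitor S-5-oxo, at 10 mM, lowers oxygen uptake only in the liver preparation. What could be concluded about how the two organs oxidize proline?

Model answer: The comparison uses sensitivity to a drug as a stand-in for an enzyme's involvement. This is valid only if the drug inhibits that enzyme in each preparation. Otherwise a difference in how well the tool works is mistaken for a difference in metabolism.

The liver response would show that the S-5-oxo stock is active, and would support a role for proline dehydrogenase there. It would not establish inhibition in kidney. Proposing a separate renal pathway could therefore mean dismissing the very enzyme responsible.

There is a specific reason for doubt. In mouse mitochondria, 10 mM S-5-oxo reduces proline-driven respiration in liver and has essentially no effect in kidney, yet tetrahydro-2-furoic acid (THFA) inhibits both. The cause is unknown, and whether rabbits share the pattern needs testing. The supposed result thus leaves the kidney's route undecided.

To resolve it, both preparations should receive THFA at 2, 5 and 10 mM, with proline fixed at 5 mM because substrate and inhibitor compete. Enzyme activity should also be measured directly in alamethicin-permeabilized mitochondria, using matched doses of the two inhibitors and detecting the product with 2-aminobenzaldehyde at 440 nm. If THFA suppresses both the kidney enzyme and kidney respiration, that respiration should be attributed to proline dehydrogenase despite its resistance to S-5-oxo.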